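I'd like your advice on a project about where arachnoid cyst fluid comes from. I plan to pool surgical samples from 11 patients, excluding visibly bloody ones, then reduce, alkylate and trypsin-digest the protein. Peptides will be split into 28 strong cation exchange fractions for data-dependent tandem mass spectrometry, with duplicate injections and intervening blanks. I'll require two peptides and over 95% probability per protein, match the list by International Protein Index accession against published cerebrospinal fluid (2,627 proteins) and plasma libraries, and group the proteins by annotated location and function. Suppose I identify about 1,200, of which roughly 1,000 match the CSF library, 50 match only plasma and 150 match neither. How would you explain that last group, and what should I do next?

Your 150 are defined by absence from other people's lists, which is weak evidence of absence from CSF. Data-dependent acquisition samples scarce proteins incompletely, so even a 2,627-protein library omits real constituents. IPI accessions also changed between releases before the database was retired, and one protein can appear under different isoform or group identifiers. These effects need only affect one in eight of your identifications to explain the whole group, which is entirely plausible. Two peptides and blanks support the identifications but cannot fix the comparison.

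I would call them "not matched in the reference libraries". Many are probably ordinary CSF proteins, perhaps alongside cellular proteins released during surgery. Some could come from the cyst lining, but neither this list nor its functional annotations would establish secretion.

First, map all three lists to one current UniProt release, compare at gene or peptide level, and check newer CSF datasets. Inspect the remainder for keratins, red-cell proteins and marginal identifications. Then run CSF through the same workflow, ideally collected from the same patients during surgery, with paired plasma. Keep individual aliquots before pooling, since one patient could supply a protein to the whole pool, and test surviving candidates by targeted quantitative mass spectrometry.

The roughly 83% overlap supports a CSF-like fluid. Evidence for a local contribution would require consistent enrichment over paired CSF.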